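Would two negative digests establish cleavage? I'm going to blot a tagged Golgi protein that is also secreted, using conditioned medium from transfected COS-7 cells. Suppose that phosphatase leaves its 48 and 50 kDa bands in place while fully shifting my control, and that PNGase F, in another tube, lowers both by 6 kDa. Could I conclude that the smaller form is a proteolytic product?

You'd be excluding two causes without ever having removed them together. Where modifications coexist, the one left behind may hide the other's effect, so separate negatives needn't add up to a joint one.

The 6 kDa drop would tell you that your phosphatase had been working on N-glycosylated protein. Perhaps glycans mask a small shift, or perhaps they or the fold shield the phosphate. Your control excludes neither, so you could mislabel an intact, unphosphorylated form as a fragment.

Phosphorylation would remain unresolved. A doublet with just that behaviour can become a single band when given both enzymes, though the evidence is too limited to say how often. Repeat your digests with identical denaturation and buffers, adding a tube that gets PNGase F and then phosphatase, and compare it with PNGase F alone. One band retaining the combined signal probably means phosphorylation. Two bands after complete digestion would strengthen cleavage, alongside O-glycosylation and alternative initiation, without excluding resistant phosphate.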